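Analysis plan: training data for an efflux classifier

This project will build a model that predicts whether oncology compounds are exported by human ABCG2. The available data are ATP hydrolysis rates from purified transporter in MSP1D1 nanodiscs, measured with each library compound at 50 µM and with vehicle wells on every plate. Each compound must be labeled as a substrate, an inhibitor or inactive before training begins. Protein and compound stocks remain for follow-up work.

Labels will not be assigned from the sign of the rate change, because the model would learn to call some exported drugs pure inhibitors. Topotecan is transported and stimulates ABCG2 in liposomes, yet lowers its activity in nanodiscs. Any drug does this when its loaded cycle is slower than the empty cycle, and nanodiscs make the empty cycle fast.

1. All compounds at or below the vehicle rate will initially be marked unresolved. This is the most important safeguard.
2. Vehicle, estrone-3-sulfate, topotecan and Ko143 will be run on one preparation. Estrone-3-sulfate should exceed vehicle, confirming that the rate can still rise.
3. Unresolved compounds will be titrated in independently assembled discs and in proteoliposomes. Absolute rates will accompany fold changes.
4. Substrate labels will require direct evidence of ATP-dependent transport of the compound itself. Inhibitor labels will require blocked probe transport without detectable transport of the compound. Cases that remain unresolved will be withheld from training.

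Slower closure around bulky drugs is the probable explanation, but it rests on very few substrates. Molecular size will therefore not be used to fill in missing labels.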